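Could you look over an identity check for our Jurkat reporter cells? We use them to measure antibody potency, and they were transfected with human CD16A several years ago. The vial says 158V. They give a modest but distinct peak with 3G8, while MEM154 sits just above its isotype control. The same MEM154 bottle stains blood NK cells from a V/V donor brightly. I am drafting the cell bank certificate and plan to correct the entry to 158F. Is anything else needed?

Hold the correction, because a V line could give this pattern. NK-92 transfectants expressing V can be clearly 3G8-positive yet weak with MEM154, probably because they carry much less receptor than blood NK cells. Whether your Jurkat line behaves similarly needs checking, and bright donor cells cannot tell you.

1. Extract RNA, amplify CD16A cDNA and sequence across residues 48 and 158. Include parental Jurkat cells and a reaction without reverse transcriptase. A verified construct sequence is the second choice.
2. Keep 3G8 as your evidence of surface expression, reporting its geometric mean fluorescence divided by that of the isotype control.
3. If you want MEM154 as a supporting bank test, stain sequence-verified V and F Jurkat transfectants alongside yours, matched for culture conditions and approximate 3G8 signal. Interpret it only if those controls separate reproducibly.

For now, the certificate should read "CD16A-positive by 3G8; residue 158 undetermined." If the sequence shows valine, the vial label stands despite the weak staining.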